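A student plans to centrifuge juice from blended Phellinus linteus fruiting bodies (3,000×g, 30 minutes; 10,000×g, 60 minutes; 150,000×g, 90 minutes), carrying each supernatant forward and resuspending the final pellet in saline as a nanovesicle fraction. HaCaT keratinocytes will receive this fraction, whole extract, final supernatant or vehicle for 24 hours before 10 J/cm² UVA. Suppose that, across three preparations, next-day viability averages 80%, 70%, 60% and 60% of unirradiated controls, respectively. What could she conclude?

Differential centrifugation removes large, dense material first, leaving small particles to be collected at 150,000×g. Fruiting bodies can contain spores, so could these reach the final pellet and account for its effect? Fungal spores are several micrometres across, and at 3,000×g they would settle at roughly millimetres per second, clearing a tube within a few minutes. The first spin lasts 30 minutes, and any stragglers disturbed during transfer then face an hour at 10,000×g. Spores are therefore not a credible explanation.

With vehicle, UVA lowers viability to 60%, a loss of 40 percentage points. The nanovesicle fraction raises it to 80%, preventing about half of that loss, while whole extract prevents about a quarter. The final supernatant matches vehicle, so the material left in solution gives no detectable protection at the dose tested. Activity is thus present in the extract, recovered in the pellet and absent from what remains. The pellet's advantage over whole extract fits with concentration of the active material, although the size of that advantage depends on the doses applied.

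Provided the three preparations agree reasonably well, she could conclude that pretreatment with the nanovesicle fraction partly protects HaCaT cells against UVA-induced loss of viability, and that the extract's protective activity sediments with this small-particle fraction.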